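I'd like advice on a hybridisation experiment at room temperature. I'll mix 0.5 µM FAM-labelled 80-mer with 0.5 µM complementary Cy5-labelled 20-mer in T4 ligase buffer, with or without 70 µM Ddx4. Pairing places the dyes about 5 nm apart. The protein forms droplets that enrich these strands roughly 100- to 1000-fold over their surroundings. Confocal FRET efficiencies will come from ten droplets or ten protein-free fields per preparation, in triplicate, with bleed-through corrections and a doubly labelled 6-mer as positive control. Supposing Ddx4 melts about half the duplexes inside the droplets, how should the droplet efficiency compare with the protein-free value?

The droplet efficiency should be clearly lower, at a little over half the protein-free value. Taking a Förster radius of roughly 5 nm, expect about 0.5 without protein and about 0.25–0.3 in droplets.

In buffer, a complementary 20-mer at 0.5 µM is almost fully paired. Melting half the duplexes removes the nearby acceptor from half the donors.

Could crowding restore that signal without pairing? Transfer between randomly placed dyes approaches 50% only at acceptor concentrations of roughly 2 mM. Multiplying 0.5 µM by your enrichment gives at most 50–500 µM, and the upper figure is generous because the droplets deplete their surroundings. If they occupy roughly 0.5% of the volume, capturing every strand gives only 100 µM. That means a spacing of about 25 nm and a few percent of extra transfer. Even 500 µM would lift the average only to about 0.4, still below the protein-free value.

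Proximity will therefore soften the drop slightly, but the melting should show plainly as reduced FRET.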